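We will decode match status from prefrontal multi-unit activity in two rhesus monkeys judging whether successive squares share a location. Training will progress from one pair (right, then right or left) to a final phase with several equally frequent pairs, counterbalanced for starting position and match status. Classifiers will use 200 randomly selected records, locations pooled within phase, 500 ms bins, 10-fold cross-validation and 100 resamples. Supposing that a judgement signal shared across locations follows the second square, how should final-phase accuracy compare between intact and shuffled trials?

Let's follow what each step does to the signal, starting with pooling. In the first phase, a second square on the right always means match, so a purely spatial response could pass for a judgement. Could that original pair carry the final result too? With counterbalancing, each position occurs equally as match and nonmatch, which removes that shortcut. Even if we had four pairs and decoded only the original one perfectly, we would reach roughly 63%. Under our supposition, however, every pair contributes a signal in the same direction, so pooling preserves it while position adds variance.

Next come selection and binning. Drawing 200 records should sample a shared signal adequately, and a 500 ms bin reduces spike-count noise while blurring onset. A bin straddling the second square could make decoding seem to start early, but it would not remove the later effect.

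Finally, we have shuffling and cross-validation. Permuting match labels breaks their link to firing while leaving the rates intact. With balanced classes and separate training and test trials, that gives chance performance. Resampling steadies the estimate without adding information.

We should therefore see intact accuracy rise clearly above shuffled accuracy after the second square, with label-shuffled trials staying near 50% and both near 50% in bins ending before that square appears. How high it rises depends on signal strength. Training on some pairs and testing on another would directly demonstrate the sharing across locations.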